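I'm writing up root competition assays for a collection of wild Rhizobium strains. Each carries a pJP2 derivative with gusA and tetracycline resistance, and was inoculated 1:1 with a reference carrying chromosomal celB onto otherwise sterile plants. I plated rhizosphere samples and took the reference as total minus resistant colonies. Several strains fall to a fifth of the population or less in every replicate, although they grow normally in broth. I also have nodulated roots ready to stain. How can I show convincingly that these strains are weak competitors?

Most people would add replicates or compete each marked strain against its parent. Neither settles this, because your strains may be losing the plasmid. Replicates repeat that error, and the parent comparison confounds loss with fitness cost.

Despite its par genes, pJP2 is unstable in some wild isolates, perhaps a quarter, although the evidence is limited and each strain needs testing. Your subtraction gives plasmid-free cells to the reference. If a fraction r keeps the plasmid, an equal competitor shows an index of r/(2−r), or one third when half keep it. Healthy growth does not rule this out.

1. Passage each marked strain alone for about 20 generations without tetracycline. Spread on nonselective agar, then patch 100 or more colonies onto tetracycline. The resistant fraction is its retention.

2. Above all, make that measurement on singly inoculated plants at your usual harvest time, since broth may not predict roots. Watch for unstained or partly stained nodules too. If retention on plants is close to 100%, your existing counts stand.

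3. For strains showing loss, identify sensitive colonies from the mixtures by genomic fingerprinting or strain-specific PCR, and reassign them accordingly. Sensitivity alone cannot identify them.

4. If that is impractical, estimate the true count as resistant count divided by the plant r, before subtracting. With corrected final and initial shares p and p₀, report [p/(1−p)]/[p₀/(1−p₀)]. Redo severely affected strains with a chromosomal marker checked against the parent.

5. Stain your roots for both enzymes. Provided the reference stains reliably and no other rhizobia got in, nodules with neither stain belong to the test strain. High occupancy alongside low counts suggests marker loss, though nodulation and colonisation can differ.

Call a strain weak only if its disadvantage remains after these checks.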